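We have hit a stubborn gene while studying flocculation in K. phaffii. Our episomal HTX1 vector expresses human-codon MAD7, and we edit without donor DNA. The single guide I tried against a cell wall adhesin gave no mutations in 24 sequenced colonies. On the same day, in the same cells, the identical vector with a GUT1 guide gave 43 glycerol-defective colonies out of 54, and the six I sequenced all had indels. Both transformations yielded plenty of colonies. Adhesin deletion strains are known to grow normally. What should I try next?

Keep the vector and try more guides. When MAD7 barely edits anything in K. phaffii, the first suspects include its nuclear localization signal and exact coding sequence, particularly in constructs that inherited SV40 from Cas9. Your parallel GUT1 control edited about four colonies in five. That shows this nuclease construct is expressed, reaches the nucleus and cuts well in these cells. Your failure is specific to the guide or target, which is common with MAD7.

1. Sequence the target region from your own parent strain, confirming the spacer match and the T-rich PAM. Also check the failed plasmid's guide cassette, including both ribozymes.
2. Design about six new guides spread over the early coding region. Adhesins often contain repeats and have close relatives, so select unique sites and unique genotyping primers. Avoid spacers predicted to pair strongly with the scaffold.
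3. Clone each guide into the same backbone, leaving the nuclease gene, tag and scaffold unchanged.
4. Transform them separately, with the GUT1 guide and empty vector alongside. Record colony counts so that a poor transformation is not mistaken for a poor guide.
5. Amplify and sequence the target from about twelve random colonies per guide. This will reveal most useful guides, although it can miss weak ones. Restreak colonies that give mixed traces.
6. For the best guide, estimate the fraction p carrying frameshifts. The chance of at least one mutant in n further colonies is 1 − (1 − p)^n, so at p = 0.2, fourteen colonies give just over 95%. Use the adhesin's own rate, since GUT1 may be much easier to edit.
7. Purify two independent mutants, lose the plasmid by growth without selection, and reconfirm the alleles before measuring flocculation.

If the whole guide set fails while the control still works, Cas9 is the sensible next choice, provided licensing and target sites allow it.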